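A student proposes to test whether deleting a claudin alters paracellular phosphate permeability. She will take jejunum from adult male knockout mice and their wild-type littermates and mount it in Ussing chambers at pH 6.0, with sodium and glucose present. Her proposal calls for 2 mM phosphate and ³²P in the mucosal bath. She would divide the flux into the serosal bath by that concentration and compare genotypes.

**1. Why would her calculation mislead?**

It assumes that all absorption is passive. Yet wild-type jejunum under these conditions transfers more phosphate from mucosa to serosa than down the same gradient reversed. Her permeability would be too high, and a genotype difference need not lie in the junctions. The best explanation on offer is a carrier, plausibly NaPi-IIb, whose capped flux is still noticeable beside the modest diffusion at 2 mM.

**2. How should she run the experiment?**

Above all, she should use about 70 mM phosphate, where flux is much higher and close to equal in the two directions.

She first equilibrates the tissue for 30 minutes at 37 °C in oxygenated pH 6.0 Ringer (145 mM NaCl, 3.6 mM KCl, 3.6 mM NaHCO₃, 5 mM glucose, 1 mM MgCl₂ and 1.3 mM calcium gluconate). She then adds NaH₂PO₄ and tracer to the donor and samples the receiver at 0, 60, 90 and 120 minutes. Specific activity converts counts to moles, and permeability equals the steady accumulation rate divided by both area and donor concentration.

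To keep a 2 mM series, she must clamp matched pieces of each genotype to 0 mV and run gradient and tracer in opposite directions. If absorption is greater, she repeats with sodium removed or NaPi-IIb inhibited. If that evens them out, blocked or reverse flux supplies the passive estimate. Failing that, she reports total permeability.

**3. What may her report claim?**

If her data bear it out, she can safely write, "The deletion altered passive phosphate permeability in excised jejunum at 70 mM." She may describe an absorptive excess as "likely to be carrier-mediated." Writing "NaPi-IIb caused the excess" from asymmetry alone goes too far. So does calling matched fluxes entirely passive, or inferring the passive share in vivo, where luminal phosphate is roughly 6–35 mM. She should base her genotype comparison on 70 mM and confine her conclusion to excised tissue.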